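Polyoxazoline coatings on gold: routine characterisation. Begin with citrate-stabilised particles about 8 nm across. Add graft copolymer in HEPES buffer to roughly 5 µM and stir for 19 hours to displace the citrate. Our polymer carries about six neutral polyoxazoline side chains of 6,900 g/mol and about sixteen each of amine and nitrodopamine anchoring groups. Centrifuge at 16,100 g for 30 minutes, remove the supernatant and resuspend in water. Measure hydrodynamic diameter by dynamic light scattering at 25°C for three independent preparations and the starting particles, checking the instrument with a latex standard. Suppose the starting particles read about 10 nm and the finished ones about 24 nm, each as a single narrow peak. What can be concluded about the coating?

Subtracting the two diameters assumes that the gold cores are the same in both samples, so aggregation or a change in core size is the first thing to consider. Growing an 8 nm core by 14 nm would take roughly twenty times as much gold per particle. There is no added gold salt, and such extensive ripening is implausible under these mild conditions. Etching would make the cores smaller. Aggregation is more credible, since a polymer with many anchors could bridge particles, but it usually gives broad, variable distributions, to which light scattering is very sensitive. The same narrow peak in three preparations argues against it, although a few dimers would go unresolved.

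The finished sample has also been centrifuged, whereas the reference has not. Small gold particles with a bulky shell sediment slowly, so this spin may recover only some of them and favour larger cores. With a narrow starting distribution, however, that should shift the diameter by roughly a nanometre, far short of 14 nm. The change from citrate solution to water can alter double-layer drag, but that too should be a small part of the difference.

The increase is also physically reasonable. A 6,900 g/mol polyoxazoline chain has roughly 70 to 80 repeat units, a free coil diameter of about 5 nm and a contour length of 25 to 30 nm. Modestly stretched side chains above an anchored backbone would readily account for it.

You can conclude that the polymer has adsorbed and formed a reproducible hydrated shell about 7 nm thick, from (24 − 10)/2, on particles that remain predominantly individually dispersed. Report this as an approximate hydrodynamic thickness, since it does not give dry thickness, grafting density or the completeness of citrate displacement. A plasmon band near 520 nm with only a slight red shift and no broadening would be a quick confirmation.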